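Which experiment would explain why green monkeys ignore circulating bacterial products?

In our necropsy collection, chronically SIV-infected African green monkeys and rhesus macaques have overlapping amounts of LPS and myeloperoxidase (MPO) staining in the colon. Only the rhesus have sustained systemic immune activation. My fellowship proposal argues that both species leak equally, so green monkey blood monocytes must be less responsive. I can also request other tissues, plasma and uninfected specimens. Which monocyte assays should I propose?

Your slides have not shown that those monocytes face equal exposure, so test that before choosing assays. Green monkeys already have substantial colonic LPS and MPO when uninfected. They exceed healthy rhesus and overlap some infected rhesus, yet their lining is intact and hardly any LPS appears in peripheral nodes. Local signal includes uptake, retention and resident cells, so equal staining need not mean equal leakage.

I would make the following your first aim.

1. Request uninfected tissues from both species. This matters most, because infection must be judged against each species' starting level and its variation between animals. Stain everything together, keeping infected rhesus as the positive control.
2. For LPS-core and MPO, average 100 × positive area / tissue area across roughly 9–12 fields per animal at 200×.
3. Examine the lining itself with claudin-3. Along three or four stitched stretches at 100×, measure 100 × damaged length / total length.
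4. Apply polyclonal anti-E. coli as a second microbial stain. It is typically sparse in green monkey colon even where LPS is plentiful.
5. Look for both microbial markers in axillary nodes, which tell you whether material has travelled beyond the gut.
6. Assay plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, ideally before and after infection in the same individuals.

Expect infected rhesus to show a rise from baseline, epithelial gaps and positive nodes. If the green monkeys instead show unchanged staining, continuous epithelium and clean nodes, they are containing the material locally. Your proposal should then ask how they preserve their barrier.

Be cautious about the cause of their high baseline. Tolerant gut phagocytes that retain LPS are an untested explanation. The evidence is also narrow, coming from Caribbean-origin adult males, and diet, microbiota or staining batch could contribute. Your uninfected specimens will show whether the pattern holds in your collection.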